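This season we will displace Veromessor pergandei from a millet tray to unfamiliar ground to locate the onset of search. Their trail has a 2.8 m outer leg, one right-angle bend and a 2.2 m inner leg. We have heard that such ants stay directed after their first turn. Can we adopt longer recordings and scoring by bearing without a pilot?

Yes. The behaviour is established for this species and geometry.

1. Survey both inbound bearings and overlay the route with the tray at the release point, so that headings have a reference.
2. Record for five minutes, past the second turn, because scatter starts only then.
3. Cut tracks at turns of more than 60° held for at least 20 cm. Measure each piece from its beginning, so that earlier travel cannot bias its heading.
4. Keep ants that turn early. Expect turns at roughly 1.5–2 m, so demanding the full outer leg would reject directed animals.
5. Test post-turn headings first with the Rayleigh statistic, Z = nr² (n ants, mean resultant length r), since agreement between ants reveals direction.
6. Compare a directed segment's 95% confidence interval with the leg, bend and release bearings. State its width, because broad intervals fit many targets.
7. Enter route matches as reorientation, and scatter or returns towards release as probable search.

A claim of route memory would need straight and differently angled control routes. Locating search does not, so use this procedure from the first release.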